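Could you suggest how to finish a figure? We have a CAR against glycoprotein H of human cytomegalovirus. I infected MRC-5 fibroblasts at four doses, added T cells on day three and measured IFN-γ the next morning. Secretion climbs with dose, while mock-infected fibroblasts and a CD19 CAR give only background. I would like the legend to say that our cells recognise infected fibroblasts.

Most people would first wash the monolayers or add a UV-inactivated inoculum control. Both miss progeny virus released during coculture. Those particles carry glycoprotein H, become more plentiful with dose and may trigger your CAR directly. Your negative controls would look clean either way.

The priority is therefore a plate without fibroblasts. Give 50,000 T cells per well either no virus or purified virions at 0.5–8 infectious units per cell. Compare your CAR, the CD19 CAR and non-transduced cells, include anti-CD3/CD28 as a positive control, and measure IFN-γ at 24 hours. If only your CAR responds to virus, it recognises virions.

Next, run qPCR on infected-culture supernatants at each dose and compare the two formats at matched genome counts. Similar secretion means particles could explain your curve. Do not subtract one from the other, since the stimuli may not add.

Your legend needs independent support, such as glycoprotein H staining on unpermeabilised fibroblasts together with lysis above control T cells. Unless virions test negative, attribute the IFN-γ to antigen on cells, particles or both.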